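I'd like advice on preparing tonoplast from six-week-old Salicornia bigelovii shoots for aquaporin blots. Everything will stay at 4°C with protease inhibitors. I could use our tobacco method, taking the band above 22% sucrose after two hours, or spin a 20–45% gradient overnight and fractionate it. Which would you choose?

The obvious objection to an overnight run is proteolysis, which your inhibitors and temperature should contain. What concerns me is that the quick method decides where to look from experience with a different plant. Methods tend to impose their original subject's features on a new one. Software taught to trace vessels in eyes and chick membranes can split a wide skin vessel into many narrow ones, perhaps because it expects finer structures.

Your step expects tobacco's light tonoplast. In these shoots it bands deeper, at an estimated 1.11–1.13 g/mL (26–31% sucrose), so you'd discard most of it along with its aquaporins.

Choose the gradient, since you can't count on tonoplast being lightest. Spin for about 14 hours at 100,000 × g, take twelve fractions, measure their densities, and blot for V-ATPase alongside plasma membrane and thylakoid markers. Later preparations can use quick steps flanking the V-ATPase peak.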